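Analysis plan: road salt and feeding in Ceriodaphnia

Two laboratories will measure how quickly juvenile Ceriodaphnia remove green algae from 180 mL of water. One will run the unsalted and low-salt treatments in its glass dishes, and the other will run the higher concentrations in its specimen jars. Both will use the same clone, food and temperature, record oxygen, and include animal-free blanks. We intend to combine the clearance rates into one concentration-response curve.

Before starting, both laboratories will match water depth divided by internal diameter. At equal volume, a higher ratio can slow cladoceran swimming and lower clearance, so narrower jars could mimic salt inhibition. Blanks and normal oxygen cannot exclude this, because grazing itself changes. Deepening lowers clearance while widening generally raises it, so any volume change will preserve the ratio. The evidence comes from Daphnia and Moina, so we will check Ceriodaphnia in both original vessels, side by side without salt, before pooling any rates from unmatched shapes.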